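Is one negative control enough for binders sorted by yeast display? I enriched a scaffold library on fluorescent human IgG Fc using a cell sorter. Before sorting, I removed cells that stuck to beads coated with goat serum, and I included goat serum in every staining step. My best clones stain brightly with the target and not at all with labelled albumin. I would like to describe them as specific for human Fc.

You need to test purified goat IgG Fc first. Your serum contains goat IgG, a homologue of your target, and with yeast as with phage, depletion and soluble blocker do not guarantee that its binders are gone. An albumin-negative clone could still bind both species equally.

Titrate similarly labelled goat and human Fc on each clone in serum-free buffer, fit the same model, and calculate Kd(goat)/Kd(human). A ratio near one rules out your claim, while a large ratio supports discrimination against goat. Because Fc is dimeric, report these affinities as apparent.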